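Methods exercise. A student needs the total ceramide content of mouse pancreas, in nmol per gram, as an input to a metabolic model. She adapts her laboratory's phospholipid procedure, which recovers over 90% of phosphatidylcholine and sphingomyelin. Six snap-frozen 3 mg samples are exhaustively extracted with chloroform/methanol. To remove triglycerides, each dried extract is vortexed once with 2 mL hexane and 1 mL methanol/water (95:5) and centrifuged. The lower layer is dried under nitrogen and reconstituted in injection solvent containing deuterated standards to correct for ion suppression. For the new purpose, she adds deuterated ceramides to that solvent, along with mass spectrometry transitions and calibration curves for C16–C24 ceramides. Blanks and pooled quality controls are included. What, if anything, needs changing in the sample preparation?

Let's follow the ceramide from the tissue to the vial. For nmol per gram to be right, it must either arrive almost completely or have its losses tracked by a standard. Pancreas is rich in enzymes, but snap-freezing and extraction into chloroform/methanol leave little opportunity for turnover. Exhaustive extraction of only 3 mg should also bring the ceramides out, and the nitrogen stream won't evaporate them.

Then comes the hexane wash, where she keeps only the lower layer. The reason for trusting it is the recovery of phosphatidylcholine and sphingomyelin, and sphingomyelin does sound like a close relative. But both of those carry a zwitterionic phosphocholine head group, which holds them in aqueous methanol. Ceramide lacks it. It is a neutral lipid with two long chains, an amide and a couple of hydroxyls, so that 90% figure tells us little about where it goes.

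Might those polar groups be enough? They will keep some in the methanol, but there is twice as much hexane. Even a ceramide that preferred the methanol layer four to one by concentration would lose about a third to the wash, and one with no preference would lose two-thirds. I can get as far as suspecting a serious loss, but I can't work out its size or its pattern on paper. What has been found experimentally with this solvent pair, though on thin evidence, is that ceramides are very sensitive to the water in the methanol. At 5%, something like half or more tends to end up in the hexane, without an obvious difference between short and long chains.

Now let's follow the deuterated ceramides and see whether they make the same journey. They join at the very last step, after the upper layer has been thrown away. They'll report ion suppression faithfully and say nothing about the ceramide in the waste. The pooled controls won't help either, since they can agree beautifully while all missing the same share. She would hand the model a convincing number that might be less than half the truth.

So I'd keep the extraction and the wash, but put known amounts of the deuterated ceramides onto the weighed tissue with the first solvent, instead of at reconstitution. Whatever fraction the hexane takes, it should then take from standard and analyte together. On the first run I'd also save one hexane layer and measure it, to see that the two really do split in the same proportions.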